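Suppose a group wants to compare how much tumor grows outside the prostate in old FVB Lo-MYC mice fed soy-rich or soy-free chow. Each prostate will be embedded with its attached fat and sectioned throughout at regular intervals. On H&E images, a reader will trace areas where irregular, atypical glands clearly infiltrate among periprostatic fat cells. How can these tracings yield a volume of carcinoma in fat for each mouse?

The estimate needs two things to hold: the traced tissue must be carcinoma, and the sections must sample it fairly.

Take identity first. In Lo-MYC mice, doubt arises at cribriform glands that have lost most of their smooth muscle actin. These can still be intraepithelial lesions, usually with some basal cells, so calling them invasive requires stromal extension, and calling them unequivocal cancer requires a basal stain. Here, every tracing encloses atypical glands clearly infiltrating fat. Invasion is directly visible, and H&E suffices. Keratin 5 or p63 would only confirm it.

What remains is geometry. A section reveals the tumor's area at one depth. If sampled sections lie a distance d apart, each represents a slab of thickness d. A traced area A therefore contributes about d × A, and adding the slabs gives:

V = d × (A₁ + A₂ + … + Aₙ).

The procedure follows from that sum.

1. Collect the surrounding fat to the same anatomical limits in every mouse, because discarded tissue cannot contribute.
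2. Choose the first level at random within the first interval, so that every depth has an equal chance of being sampled.
3. Continue at fixed spacing through the block. Keeping every fortieth 5 µm section, for example, makes d equal to 0.2 mm.
4. Conceal the diet, calibrate the images, and trace the infiltrating tumor using one boundary rule throughout.
5. Sum the areas in square millimeters and multiply by d to get cubic millimeters. Enter zero for mice with no infiltration in the sampled fat.
6. Process all specimens alike, since paraffin embedding shrinks tissue and V describes the processed specimen.

Each animal now supplies one value. Make the diagnoses on H&E and compare those volumes between the diets.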